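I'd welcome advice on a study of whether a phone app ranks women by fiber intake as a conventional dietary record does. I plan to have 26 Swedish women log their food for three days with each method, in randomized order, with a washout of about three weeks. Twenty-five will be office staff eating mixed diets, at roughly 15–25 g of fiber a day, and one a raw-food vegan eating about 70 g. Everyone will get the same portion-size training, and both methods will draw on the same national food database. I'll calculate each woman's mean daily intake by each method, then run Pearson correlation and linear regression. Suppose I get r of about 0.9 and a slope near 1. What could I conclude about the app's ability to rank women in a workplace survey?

Let's follow one office worker through the study. She has rye crispbread and lentils during her first recording period, then white pasta three weeks later. Her mean can easily shift by several grams, enough to reshuffle colleagues who span only 10 g. Our vegan eats piles of plants at every meal, so she comes top with either method.

Now we plot them, getting a small cloud near 20 g and one point near 70 g. How much can that point do? If the cloud's standard deviation is roughly 3 g, it contributes about 220 to the sum of squares, while she contributes about 2,400. Provided her two values agree, even zero correlation among the other 25 gives us an r of about 2,400/2,620, or 0.92, with a similar slope.

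So we could conclude only that the app distinguishes an extreme fiber eater from ordinary ones. Our result is compatible with no ability to rank typical staff. We should show the scatterplot, report Pearson's r and the slope without her, and add Spearman correlation and tertile agreement. If those are weak, we need more recording days and women spread across the workplace's intake range before using the app for ranking.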